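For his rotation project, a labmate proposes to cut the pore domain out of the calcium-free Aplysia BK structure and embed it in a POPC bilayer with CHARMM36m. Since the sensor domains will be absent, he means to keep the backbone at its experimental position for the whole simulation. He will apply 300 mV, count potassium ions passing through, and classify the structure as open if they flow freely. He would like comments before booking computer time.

This plan will return "open" because of how it is set up. With the inner-helix backbone restrained, this pore conducts like the open structure. Without restraints, the helices shift a little closer and rotate hydrophobic side chains into the cavity. Most of the water departs, and only about a tenth of the current remains. The open structure still conducts when freed, so release is what separates the two.

I recommend the following revisions, of which the third matters most.

1. Build the calcium-bound open pore too, and put it through every stage with identical settings.
2. Place dummy atoms in both cavities for the entire simulation, giving them a weak repulsion for lipid tail carbons alone. Lipids sometimes wander in and dry an open pore or disrupt a closed one. Note in the methods that this also conceals any real contribution of lipids to gating.
3. Use backbone restraints for the initial 50 ns, while the membrane and water settle, and then remove them for good.
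4. Simulate a further 200 ns with no voltage. Expect the structure to move about 0.2 nm RMSD from the deposited coordinates, and do not pull it back.
5. Collect unrestrained production runs. A workable allocation is ten replicas per structure, each at least 0.5 µs long, at 300 mV and 1 M potassium.
6. Calculate current as net crossings times the elementary charge, divided by time, and count cavity waters. Judge both against the open pore, since a cavity can hold some water and hardly conduct.

His report should not claim that drying closes the real channel, because the compaction may stem from CHARMM36m or from removing the sensors. He can retain a restrained set if he also wants to know whether the deposited coordinates conduct. For classifying the state, he should book time for the released pair.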